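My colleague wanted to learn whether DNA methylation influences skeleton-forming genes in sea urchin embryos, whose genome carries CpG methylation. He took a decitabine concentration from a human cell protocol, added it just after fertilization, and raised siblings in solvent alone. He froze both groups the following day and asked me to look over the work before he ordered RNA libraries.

Hold the order, because nothing yet shows that methylation fell. Cytidine analogs are unpredictable in invertebrate embryos and can poison them without demethylating. Even zebularine, the preferred analog in Owenia, removes only a few percent there. In Nematostella, analogs are toxic, while GSK-3484862 removes most methylation without visible damage. First compare several drugs against solvent across at least three crosses, including GSK-3484862 (5 µM) and zebularine (10–100 µM). Measure methylation by enzymatic methyl sequencing, keep the lowest reliably effective dose that preserves gastrulation and body plan, and base replication on that loss, however modest.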